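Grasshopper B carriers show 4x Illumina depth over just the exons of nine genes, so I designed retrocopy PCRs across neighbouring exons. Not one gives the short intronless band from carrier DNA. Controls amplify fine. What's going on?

My best bet is that the B carries ordinary copies whose introns aren't being counted. If the introns have diverged while the exons stayed conserved, short reads align only to the exons, which mimics a retrocopy. Grasshopper introns are also rich in repeats, so masking or mapping quality filters can do the same. Your primers would then give the long product, or nothing if the intron is large. Nine real retrocopies all failing PCR is much less likely.

The next possibility is that cDNA reads have got into your carrier data, through library contamination, index hopping or a merged RNA-seq file. That would raise depth over exons alone while leaving nothing intronless in the animals to amplify.

To separate these, remap carriers and noncarriers with STAR or HISAT2 and count reads joining exon to exon, by library and lane. Include highly expressed genes such as actin, EF1 alpha and ribosomal proteins. Spliced reads there too, especially if they follow the sequencing batch, point to contamination. In that case, ask what shared the run, and drop the affected lanes or make fresh libraries with unique dual indexes.

If there are no spliced reads, look at the exon edges. Reads with carrier-specific SNPs running into introns support ordinary B copies, whereas clipping or sharp edges alone fit either structure. Recalculate the carrier to noncarrier ratio without masking or mapping quality filters, and assemble the clipped ends and unmapped mates of exonic reads to recover diverged introns. Carrier long reads are the clearest test, if you can get them. Diverged complete copies should raise depth across both exons and introns, with many more variants in the introns.

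If spliced reads are confined to your nine genes and recur in independently prepared carriers, retrocopies are still plausible. Check the reads for mismatches under your primers, then put one primer across an observed junction, aiming for 100 to 200 bp. Use cDNA as the positive control, since genomic controls don't show that you can detect the spliced product.

If the reads leave it unclear, run qPCR or ddPCR within a single exon for two or three genes against a single-copy reference, ideally in the individuals you sequenced. A real gain should be about fourfold over noncarriers, whereas contaminated sequencing data will leave no difference.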